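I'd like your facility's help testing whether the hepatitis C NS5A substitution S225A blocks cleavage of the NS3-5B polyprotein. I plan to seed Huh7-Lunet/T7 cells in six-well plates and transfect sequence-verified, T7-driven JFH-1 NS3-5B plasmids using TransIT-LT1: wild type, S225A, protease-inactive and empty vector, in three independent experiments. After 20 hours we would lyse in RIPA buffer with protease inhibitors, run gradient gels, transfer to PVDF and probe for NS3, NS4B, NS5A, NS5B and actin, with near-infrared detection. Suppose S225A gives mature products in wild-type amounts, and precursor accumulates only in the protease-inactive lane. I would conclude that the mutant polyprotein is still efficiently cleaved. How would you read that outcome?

Our first question is whether protein levels here reflect cleavage or something else. In a replicon, an NS5A mutation could lower every product by impairing RNA replication. With T7-driven NS3-5B, expression does not depend on replication, so that confusion is removed. The protease-inactive lane shows that we can extract, transfer and detect uncleaved material, while the empty vector identifies background bands.

Could we miss a block at just one junction? Residue 225 is far in sequence from either end of NS5A, though an indirect effect through folding is possible. Such a block should leave an NS4B-5A or NS5A-5B intermediate and deplete the corresponding mature proteins. We are probing NS5A and both neighbours on gradient gels, so we are well placed to see that. NS4A is not probed, but correctly sized NS3 and NS4B imply that both its junctions are cut.

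We should also consider phosphorylation. Serine 225 contributes to NS5A hyperphosphorylation, so the mutant may show less of the upper band in the usual doublet. Both bands are fully cleaved NS5A, and that small shift would not resemble a precursor tens of kilodaltons larger. Cleavage after lysis is conceivable, since standard inhibitors block NS3 poorly, but dilution into cold RIPA makes it unlikely to erase a substantial defect.

Finally, a 20-hour blot measures accumulated protein and could hide a modest delay. A pulse-chase would matter if we were claiming identical rates, but we are asking whether cleavage is blocked. Normal amounts of mature products with no precursor build-up answer that question.

I would go ahead as planned and read the outcome as you do: the S225A polyprotein is still efficiently cleaved. I am confident that the risk of missing a substantial processing defect is low.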